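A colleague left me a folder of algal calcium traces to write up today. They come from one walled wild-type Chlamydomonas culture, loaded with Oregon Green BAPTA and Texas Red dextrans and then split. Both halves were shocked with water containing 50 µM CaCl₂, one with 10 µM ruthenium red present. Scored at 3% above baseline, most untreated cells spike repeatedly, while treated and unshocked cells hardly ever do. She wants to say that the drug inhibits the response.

Before I credit a drug for quiet traces, I ask whether those cells would have spiked without it. I would doubt that in a wall-deficient strain, which can be silent under hypo-osmotic shock anyway. These cells have walls, though, and their untreated sisters respond. That also tells me the shock was strong enough and the cutoff low enough to catch the small signals from these dyes. Her straightforward reading holds, and I see no reason to change strains or repeat the imaging.

I will count each cell once as a responder or nonresponder, using the same time window for both halves. Then I will give the two fractions with binomial confidence intervals and compare them with Fisher's exact test. The unshocked rate goes beside them as background, and I will include representative traces on identical axes.

My wording will be that ruthenium red inhibits hypo-osmotic calcium spiking in this culture. That is the expected effect at this dose. I will leave the channel unnamed, since the drug acts on several kinds.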